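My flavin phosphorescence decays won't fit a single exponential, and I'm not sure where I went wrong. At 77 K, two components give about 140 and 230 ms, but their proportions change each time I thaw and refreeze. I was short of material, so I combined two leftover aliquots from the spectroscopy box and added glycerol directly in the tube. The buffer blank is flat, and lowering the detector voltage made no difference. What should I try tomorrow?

Make one fresh sample from a single stock, and mix in the glycerol before it goes into the tube. My best bet is uneven glass: glycerol mixes poorly in a narrow tube, so water-rich regions form ice and concentrate the flavin differently on each freeze.

Aim for 60 to 70% glycerol by volume and roughly 10 to 20 µM flavin. Weigh the glycerol (1.26 g/mL), mix until no streaks remain, and spin out bubbles. Work in dim light, freeze the same way each time, and check that the glass is clear. If material is too short, recover your present sample into a small vial and remix it.

Record three freeze cycles, collecting at least 1.5 s per decay:

- If the decay becomes reproducible and nearly single exponential, the preparation was the problem.
- If the proportions still move and the glass is cloudy, raise the glycerol fraction and cool faster.
- If two stable components remain in the pooled sample, the aliquots may differ in flavin, pH or protein binding. Check their labels and compare with fresh FMN.
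- If the proportions drift with illumination, suspect photoproducts such as lumichrome. Exciting near 450 nm largely avoids that one.

Lifetimes as close as 140 and 230 ms trade off strongly in a fit, so overlay the normalized raw decays before trusting the changing proportions. If a clean sample remains reproducibly nonexponential, report a mean lifetime, since glasses often give a distribution.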